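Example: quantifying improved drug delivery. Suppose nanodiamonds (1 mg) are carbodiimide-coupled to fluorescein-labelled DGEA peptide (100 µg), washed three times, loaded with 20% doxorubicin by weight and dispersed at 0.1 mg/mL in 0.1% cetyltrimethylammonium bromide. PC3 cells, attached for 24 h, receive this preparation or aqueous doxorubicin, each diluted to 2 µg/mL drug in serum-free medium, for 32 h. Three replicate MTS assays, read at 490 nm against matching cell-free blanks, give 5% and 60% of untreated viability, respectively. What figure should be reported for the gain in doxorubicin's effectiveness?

The obvious reading is that the conjugate leaves twelvefold fewer viable cells, or raises the loss of viability from 40% to 95%, about 2.4-fold.

However, only the nanodiamond wells receive cetyltrimethylammonium bromide (CTAB). The stock contains about 20 µg/mL doxorubicin, so reaching 2 µg/mL takes only a tenfold dilution. That leaves 0.01% CTAB, or roughly 270 µM. This cationic detergent disrupts membranes and typically kills cultured cells at a few to tens of micromolar, and here it has 32 hours with no serum to bind it. The particles, at about 10 µg/mL, are outweighed tenfold and cannot adsorb enough to help. Cell-free blanks correct for absorbance but reveal nothing about toxicity.

No figure for improved effectiveness should be reported, because the detergent alone would be expected to reduce viability to near background. Redisperse the particles without CTAB, include vehicle and drug-free conjugate controls, and compare IC50 values from full dose-response curves.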